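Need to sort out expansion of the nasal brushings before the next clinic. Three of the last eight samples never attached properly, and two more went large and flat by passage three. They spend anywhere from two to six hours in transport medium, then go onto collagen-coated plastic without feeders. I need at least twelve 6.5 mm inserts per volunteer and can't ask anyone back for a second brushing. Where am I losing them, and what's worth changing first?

You're probably losing viability in transit, then hitting early senescence. Change handling and medium first.

1. Transport in chilled culture medium with antibiotics and plate within two hours. Rinse the brush thoroughly, spin at 300 g for five minutes, seed one coated 12-well and leave it undisturbed for 48 hours.
2. Use PneumaCult-Ex Plus, or supplement your medium with 10 µM Y-27632 and 1 µM each of A83-01 and DMH-1, withdrawing these for differentiation.
3. Split at 70% confluence, freeze a backup at passage one and seed inserts by passage two. Twelve need about 1.2 to 1.8 million cells.

Check whether the three failures waited longest. If not, suspect brushings poor in basal cells, since ciliated cells won't establish. For sparse samples, irradiated 3T3-J2 feeders with Y-27632 are the best fallback.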